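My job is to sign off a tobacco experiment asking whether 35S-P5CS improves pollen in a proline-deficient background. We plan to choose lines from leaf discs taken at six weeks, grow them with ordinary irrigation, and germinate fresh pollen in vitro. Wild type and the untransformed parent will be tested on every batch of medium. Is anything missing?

Germination medium is notoriously fickle, but controls on every batch will expose that.

I'm less comfortable letting young tissue vouch for organs that don't yet exist. If an intervention fades before they form, its absence gets mistaken for ineffectiveness.

Arabidopsis can lose 35S-P5CS expression around flowering, and the added proline with it. If tobacco does, we would wrongly dismiss rescue, or discard every line. That is only a suspicion, which measuring transcript and proline in flower buds will settle. If both stay high, ordinary irrigation stands.

I also want a fallback running. In Arabidopsis, on limited evidence and for unknown reasons, 100 mM NaCl twice weekly from the onset of flowering can restore floral proline without visibly worsening pollen. I'll pilot that on all three genotypes beside unsalted plants, with three bud samples per group, lowering the dose if wild-type germination drops. I'll adopt it for fading lines only if their proline clearly beats the salted parent's and nears that of unstressed wild type.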